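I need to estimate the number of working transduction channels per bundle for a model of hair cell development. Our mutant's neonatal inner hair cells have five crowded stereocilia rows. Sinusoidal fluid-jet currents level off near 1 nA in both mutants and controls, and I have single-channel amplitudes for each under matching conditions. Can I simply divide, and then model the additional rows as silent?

Check the numerator first. A crowded bundle may reach a plateau with some rows understimulated, and stronger oscillation can tear it apart before they respond. Your count could therefore be too low in the mutant alone.

In both genotypes, deliver two identical bursts at a safe plateau amplitude, separated by a step toward the tallest row. Try 100 ms at a quarter of the peak drive, increasing the step cautiously until the second response stops growing. Divide the second burst's mean peak-to-peak current by the first's. A ratio above one that disappears when you omit the step suggests that your original recordings missed current. Reject sweeps after row separation or lasting current loss.

Then calculate N = I/(i × Po), where I is the largest reproducible current, i is the single-channel current and Po is the peak open probability. Treat N as a lower bound if responses remain unsaturated.

Evidence for this approach is thin, so measure your own gain. Hold off on modelling silent rows, although even extra current would not reveal which rows contain channels.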